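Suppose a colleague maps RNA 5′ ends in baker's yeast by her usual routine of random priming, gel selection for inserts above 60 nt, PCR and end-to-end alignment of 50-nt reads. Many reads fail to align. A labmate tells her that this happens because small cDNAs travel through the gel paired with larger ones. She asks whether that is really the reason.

Pairing is only a possibility, as is diffusion; neither has been demonstrated. Short inserts can survive gel selection in bacterial libraries, which is reason to look for them in hers. Her routine would reject any read that continued into adapter.

She should search the raw reads for 3′ adapter. If it is widespread, she should trim it and realign, trying a 14–16 nt minimum and keeping only lengths that map clearly better than shuffled reads. Since loci can differ in insert length, she should count the recovered 5′ ends separately at each length.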